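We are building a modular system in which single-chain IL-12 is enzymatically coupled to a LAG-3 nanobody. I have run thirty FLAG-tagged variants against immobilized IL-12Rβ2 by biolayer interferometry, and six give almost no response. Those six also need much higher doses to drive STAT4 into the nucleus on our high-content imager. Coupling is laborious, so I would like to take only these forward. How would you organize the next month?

Ranking variants on one immobilized chain is common practice, but it misses attachment through the other chain. Your six may still sit on cells through p40 and IL-12Rβ1, failing only at the later recruitment of IL-12Rβ2. A nanobody would then duplicate an anchor they already have.

Spend the first week imaging surface binding for all thirty, uncoupled. Use chilled, unpermeabilized cells bearing the complete receptor, titrate from roughly 10 pM to 1 µM alongside wild type, and stain for FLAG. Subtract the fluorescence of receptor-negative wells, then verify by flow on activated T cells.

Rebuild your shortlist from variants that barely stain yet still move STAT4 at high doses. If there are none, make p40 interface mutants before coupling anything.

Use the remaining weeks to couple each candidate to LAG-3 and irrelevant nanobodies. Divide the irrelevant conjugate's EC50 by the targeted conjugate's. You want a value well above one that collapses on LAG-3-negative cells or with excess free nanobody. Support for this rule is narrow, so let that measurement settle whether it holds in your format.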